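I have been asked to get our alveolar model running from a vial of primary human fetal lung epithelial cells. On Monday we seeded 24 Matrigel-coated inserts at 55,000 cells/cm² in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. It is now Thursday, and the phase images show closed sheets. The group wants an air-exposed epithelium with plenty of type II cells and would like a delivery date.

The sheets look ready for air, but confluence only tells me that the type I-like layer has formed. Type II cells accumulate on top afterward, and they do so better under liquid. Lifting today would leave me with fewer of them.

I will therefore keep both chambers filled until day 14, feeding the same medium every two to three days. Then I will remove the apical medium and allow 7–14 days for junctions and surfactant production to mature. That puts delivery at days 21–28. If the group cannot wait, a week submerged and a week in air is workable.

Those dates rest on one laboratory's experience, so I should check our lot. I will stain submerged inserts today and on days 7, 14, and 21, calculate 100 × HTII-280+ cells / total nuclei, and adjust the lift to the plateau, probably around one cell in ten. Counts per area will tell me whether the gain is real. SP-B and pro-SP-C would mislead me, since nearly all these immature cells express them.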